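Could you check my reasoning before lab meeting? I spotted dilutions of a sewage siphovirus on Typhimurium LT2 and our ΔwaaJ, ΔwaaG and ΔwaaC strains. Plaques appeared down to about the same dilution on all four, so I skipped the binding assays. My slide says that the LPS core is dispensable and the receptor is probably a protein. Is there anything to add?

Hold that conclusion, because all three mutants have also lost O-antigen. This can let a phage reach a protein that is covered on LT2, hiding even an absolute need for a core sugar. Nobody knows how often this happens, but you can test your phage.

The most useful addition is ΔwaaB, which lacks the branch galactose Gal II but keeps O-antigen. Verify its ladder against LT2 on a silver-stained gel. Also build a complemented strain and ΔwaaL, a rough control with an intact core.

Titre the phage on each, dividing smooth mutant titres by the LT2 titre and truncation titres by the ΔwaaL titre. Then run the binding assays you skipped, on every strain. Begin with 0.01 phage per cell for 20 minutes, pellet the cells, and calculate 1 − (supernatant titre / cell-free control titre).

If ΔwaaB resists and complementation restores infection, LT2 infection needs Gal II, whatever your spots showed. If it remains sensitive, your slide can call Gal II dispensable, but the main chain stays an open question.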